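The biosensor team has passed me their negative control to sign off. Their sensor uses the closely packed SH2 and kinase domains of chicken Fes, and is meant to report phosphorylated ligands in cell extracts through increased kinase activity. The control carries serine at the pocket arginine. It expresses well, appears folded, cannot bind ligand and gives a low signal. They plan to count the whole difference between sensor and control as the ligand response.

Normally I would approve any folded, nonbinding control, but that overlooks whether serine disturbs the SH2 face that drives the kinase. If so, our baseline could be too low and every response inflated. I need ¹H-¹⁵N HSQC spectra of the original and substituted domains, prepared identically and both free of ligand. I will compare them peak by peak and project the changes onto an active-state model. Pocket-only changes would support approval. Changes where the domains meet would send me looking for another substitution, which must pass the same comparison.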